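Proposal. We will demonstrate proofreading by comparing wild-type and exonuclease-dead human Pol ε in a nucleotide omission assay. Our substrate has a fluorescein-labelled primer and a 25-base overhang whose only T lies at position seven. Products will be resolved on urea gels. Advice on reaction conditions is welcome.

Review. Relying on one site is risky when the error made there survives correction, since both enzymes then read through alike. Pol ε can behave this way at template C, where it mostly inserts an A that may elude the exonuclease. Findings vary among groups, so check that locally if you ever use C. Your site is T, however, where the assay does reveal proofreading, and the standard procedure applies.

Omit dATP and supply the other dNTPs at 200 µM each. Match the enzymes by activity with all four nucleotides, and use a several-hundredfold excess of substrate. Sample each minute for four minutes at 37 °C, and average percent bypass once you have seen that it is constant.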